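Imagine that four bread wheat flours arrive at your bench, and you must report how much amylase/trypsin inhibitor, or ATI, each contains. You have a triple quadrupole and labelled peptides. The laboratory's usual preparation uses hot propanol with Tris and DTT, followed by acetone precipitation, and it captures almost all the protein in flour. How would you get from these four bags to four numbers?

I would choose a gentler extraction, and I would expect more ATI from it. Remember that total protein mostly tells you about gluten. ATIs are a salt-soluble few percent, and you could lose many of them without noticing.

So shake 50 milligrams of flour with half a millilitre of 50 millimolar ammonium bicarbonate, pH 7.8, for thirty minutes at room temperature. Repeat, pool the supernatants and dry them. Redissolve in equal parts Tris, pH 8.5, and 1-propanol, add your standards, reduce, alkylate, dry and digest overnight with trypsin.

Where does the hot route fall behind? It mainly shortchanges the dimers 0.19 and 0.53 and the amylase/subtilisin inhibitor WASI. You might hope that the CM types, named for dissolving in chloroform and methanol, would make up the difference. Expect little or no gain there. Whether the loss occurs in dissolving, precipitating or digesting is unsettled, and your labelled peptides correct none of these.

Not every laboratory sees this ordering, so prepare replicates both ways and compare the inhibitors individually.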